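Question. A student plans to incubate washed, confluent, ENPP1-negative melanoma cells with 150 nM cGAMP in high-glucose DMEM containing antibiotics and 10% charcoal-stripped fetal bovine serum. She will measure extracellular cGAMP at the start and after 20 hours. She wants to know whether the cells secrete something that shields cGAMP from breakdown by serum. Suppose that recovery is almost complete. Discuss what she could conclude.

Model answer. The design compares an observation with an assumed baseline, and that baseline belongs to a different form of the material. Knowledge about a crude mixture does not automatically hold once the mixture has been refined. A procedure can spare protein in general while failing to preserve an individual enzyme, so an expected reaction may be absent before the experiment even begins.

The assumed baseline here is destruction by the ENPP1 in ordinary serum, whereas the wells contain stripped serum. If she expects the two to behave alike, she will credit all the surviving cGAMP to protection, and may set out to purify a factor that does not exist.

She could conclude only that there is little net loss in these cultures. Despite being treated just to remove small molecules, commercial stripped serum has been reported not to hydrolyze cGAMP. The explanation is unknown. With cells that supply no ENPP1, nearly complete overnight recovery is the expected result and needs no shielding factor.

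Since the report concerns one product, she should incubate her own medium without cells, using the same dose, sampling times and dilution. Equally high recovery there would show that there was nothing to shield against. To test her idea, she should then add 10% ordinary serum to both conditioned and unconditioned medium, add 150 nM cGAMP, and ask whether the conditioned medium slows its disappearance.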